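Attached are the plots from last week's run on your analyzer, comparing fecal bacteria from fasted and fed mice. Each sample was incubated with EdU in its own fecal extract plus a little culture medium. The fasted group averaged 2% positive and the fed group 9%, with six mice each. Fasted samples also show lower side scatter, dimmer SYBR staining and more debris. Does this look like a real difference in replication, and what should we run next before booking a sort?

It could be real, but this design can't yet separate a difference in the bacteria from a difference in their incubation. I can't see the plots here, so I'm going by your description. Fasted extract probably supplies fewer nutrients, which could lower labeling by itself, especially with so little medium added. Lower scatter and dimmer SYBR fit smaller, slower-growing cells, but debris in the SYBR gate would also dilute the percentage.

Before booking, I'd do the following:

- Regate the existing files on SYBR-positive singlets and compare the values for individual mice. If the gap shrinks with a stricter gate, debris may contribute, though you could also be excluding small cells.
- Run a crossover, which is the deciding experiment. Split washed cells from each mouse among pooled, filtered fasted extract, pooled fed extract and pure reduced BHI broth. Mix both extracts 1:1 with that broth, since diluted extract alone may support almost no labeling, and add more if both lag behind pure broth. Match cell density, EdU dose, time and anaerobic handling. Labeling that follows the extract, or a gap that closes with more broth, points to incubation conditions. Labeling that follows the donor supports a difference in the communities' potential to replicate, which may not reflect replication in the gut.
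- Include clicked no-EdU controls for both groups, extract-only blanks and counting beads to check background and obtain absolute counts.

If the donor difference holds and the positives separate cleanly, book the sort. Collect positive, negative and unsorted incubated fractions, since fasting and incubation can shift composition and not all taxa incorporate EdU. At 2%, collecting 100,000 positives means screening at least five million cells, so budget time around the fasted samples in your final medium.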